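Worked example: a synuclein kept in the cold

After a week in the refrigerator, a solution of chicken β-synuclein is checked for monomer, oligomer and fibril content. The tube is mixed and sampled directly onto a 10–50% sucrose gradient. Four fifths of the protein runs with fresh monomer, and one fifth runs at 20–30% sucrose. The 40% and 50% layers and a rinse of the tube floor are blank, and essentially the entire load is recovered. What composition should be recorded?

Record 80% monomer, 20% light oligomer and no detectable fibril, dividing the protein in each zone by the total recovered.

A gradient becomes ambiguous when protein reaches 40–50% sucrose or the tube floor, since dense oligomers and fibrils can collect together. Such samples need their fibrils pelleted in plain buffer beforehand. Here those positions are empty and the load is accounted for, so there is no dense material to apportion and the gradient suffices. As usual, the monomer figure may include very small oligomers or those that dissociate during the run.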